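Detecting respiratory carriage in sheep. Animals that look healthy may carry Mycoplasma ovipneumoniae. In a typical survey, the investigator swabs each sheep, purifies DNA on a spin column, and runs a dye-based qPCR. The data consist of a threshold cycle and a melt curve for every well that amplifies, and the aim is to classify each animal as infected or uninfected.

A flat trace can come from an infected sheep. QIAamp extracts can inhibit one EvaGreen assay enough that undiluted nasal samples miss most carriers; other systems need checking. Background DNA is a suspect, but material from the swab or extraction could equally be responsible. Whatever the source, sample the nasopharynx and test every extract both undiluted and diluted tenfold. Amplification with the correct melt peak in either well counts as positive. Even this can miss about a quarter of infections, so cross-check negative nasopharyngeal extracts by conventional PCR, sequencing any product, before declaring an animal uninfected.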